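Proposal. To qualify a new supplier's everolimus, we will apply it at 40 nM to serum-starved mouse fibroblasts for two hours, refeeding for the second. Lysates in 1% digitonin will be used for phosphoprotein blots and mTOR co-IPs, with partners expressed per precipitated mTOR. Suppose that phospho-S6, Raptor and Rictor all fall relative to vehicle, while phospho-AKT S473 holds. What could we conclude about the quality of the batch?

Review. Uneven precipitation would ordinarily be the first suspect when two partners fall together, but dividing by recovered mTOR accounts for that.

The real difficulty is that functional and physical readouts are being combined as though one specification covered both. The phosphorylation of a substrate depends on a whole regulatory network, and the recovery of a subunit on its staying bound outside the cell. A perfectly pure compound can affect one and spare the other.

Anyone expecting Rictor to follow AKT would read its decline as evidence of contamination or excess potency, and might discard a good batch.

The pattern you describe is what authentic everolimus produces in this system: less Raptor and less Rictor with mTOR, and unchanged phospho-AKT. Its cause remains unsettled. It would be consistent with good material, though no proof of purity, and would show neither lost mTORC2 signalling nor dissociation in living cells. Do not require constant Rictor for approval. Run a trusted lot at 40 nM beside the new one and vehicle, in about four matched biological replicates, and ask whether the lots agree on both phosphoproteins and both partners.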